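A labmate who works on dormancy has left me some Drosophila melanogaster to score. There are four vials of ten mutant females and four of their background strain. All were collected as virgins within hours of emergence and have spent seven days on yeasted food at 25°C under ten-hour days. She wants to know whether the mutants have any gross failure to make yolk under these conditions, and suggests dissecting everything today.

Is one date enough? It would be risky for newly eclosed females held near 11°C under short days. There, yolk appears in something like half during the first two weeks, dwindles near the third, and comes back by the sixth to ninth without rewarming. I would have to locate each strain's temporary arrest before comparing them.

These flies have been at 25°C throughout, though. Short days do not induce that dormancy at this temperature, and fed, week-old controls should all have yolk. I have no cold-induced trough to find, so today's dissection answers her question.

I will code the vials, dissect every female and mark her positive if any egg chamber is at stage 8 or beyond. I will also note the most advanced stage and any degeneration, since a single yolky chamber could hide an otherwise poor ovary. Then I will report the counts by vial and compare the mutant with its background. If the controls have yolk and many mutants lack it, I can report a defect at one week.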